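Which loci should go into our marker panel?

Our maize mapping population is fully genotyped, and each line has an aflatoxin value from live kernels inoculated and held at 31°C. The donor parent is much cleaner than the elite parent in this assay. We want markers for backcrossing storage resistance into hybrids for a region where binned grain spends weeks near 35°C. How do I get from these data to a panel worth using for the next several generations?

Most people would map the existing values and take markers under the strongest peaks. That finds loci that work at 31°C, and you could spend years introducing protection that fails in your bins. At 35°C, resistant kernels can end up as contaminated as susceptible ones, with Aspergillus flavus still making ample toxin. Nobody can promise that your donor will escape this, because few genotypes have been examined.

First assay both parents and your best lines side by side at 31°C and 35°C, with other conditions identical and at least three replicates in each of two runs. Fit genotype, temperature and their interaction to log toxin. If the parents differ at 31°C but meet at 35°C, do not write that off as a bad run. Killed-kernel controls help here, since toxin rising only in living kernels implicates the host.

If useful resistance survives, phenotype the population hot as well, map each temperature separately, and choose markers for alleles that keep toxin low at both. If nothing survives, find another donor before building the panel.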